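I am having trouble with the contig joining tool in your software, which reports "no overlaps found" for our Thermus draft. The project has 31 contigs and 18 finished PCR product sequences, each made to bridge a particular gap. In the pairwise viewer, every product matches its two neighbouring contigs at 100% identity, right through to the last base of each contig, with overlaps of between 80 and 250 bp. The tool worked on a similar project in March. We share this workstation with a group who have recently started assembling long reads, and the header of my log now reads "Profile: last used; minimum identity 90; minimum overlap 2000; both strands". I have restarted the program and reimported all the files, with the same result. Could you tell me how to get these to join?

Your minimum overlap is set to 2,000 bp, so the tool is rejecting all your 80 to 250 bp overlaps. It is loading the last used profile, probably the long-read group's, which would explain why restarting and reimporting changed nothing.

1. Save a copy of the project, then open the joining tool's settings and lower the minimum overlap to 50 bp. If you still have the March log, you could copy its settings instead.
2. Raise the minimum identity to 98 or 99%, since your true overlaps are perfect and shorter overlaps make false matches more likely. Keep both strands selected.
3. Run it with the contigs and all 18 products selected, and check that the new log header shows a minimum overlap of 50. If it still says 2000, the old profile is being reloaded, so save your settings as a named profile and select it explicitly.
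4. Before accepting the joins, check that each product links its intended neighbours. If a repeat at a contig end creates competing matches, join that product and its two contigs separately.

Eighteen successful joins should take you from 31 contigs to 13. Since the workstation is shared, select your own profile at the start of each session, and let the other group know, as they could inherit your settings in the same way.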